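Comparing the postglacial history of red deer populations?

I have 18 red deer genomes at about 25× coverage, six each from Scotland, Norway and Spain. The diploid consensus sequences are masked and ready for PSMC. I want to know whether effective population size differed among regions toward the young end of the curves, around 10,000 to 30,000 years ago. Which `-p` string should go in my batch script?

Best answer: Put in three, and run every deer with each, changing nothing else: `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. The first can produce a false recent peak. Splitting its opening interval, as the others do, may cure that in one deer yet create a peak in another, so keep the unsplit run in contention.

Overlay each animal's curves and take the one with the least extreme single-interval spikes, keeping the unsplit one if all are clean. Choices may differ among deer. Report them, and confirm regional differences under a shared string.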